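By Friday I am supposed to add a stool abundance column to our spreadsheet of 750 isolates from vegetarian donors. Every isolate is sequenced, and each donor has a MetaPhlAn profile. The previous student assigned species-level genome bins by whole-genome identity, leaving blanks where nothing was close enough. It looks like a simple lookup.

I must first put simulated reads through our exact MetaPhlAn version, database and settings, one genome at a time, covering several random isolates per bin and every blank. Even excellent matches need testing, because marker detection can send an entire bin to a different label than whole-genome identity does. My lookup would then return false zeros or another bin's numbers. Wherever tested members unanimously get another label, I'll rename the bin. Mixed bins need all their members profiled. I'll fill the blanks with whatever labels the profiler supplies, and only then look up abundances.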